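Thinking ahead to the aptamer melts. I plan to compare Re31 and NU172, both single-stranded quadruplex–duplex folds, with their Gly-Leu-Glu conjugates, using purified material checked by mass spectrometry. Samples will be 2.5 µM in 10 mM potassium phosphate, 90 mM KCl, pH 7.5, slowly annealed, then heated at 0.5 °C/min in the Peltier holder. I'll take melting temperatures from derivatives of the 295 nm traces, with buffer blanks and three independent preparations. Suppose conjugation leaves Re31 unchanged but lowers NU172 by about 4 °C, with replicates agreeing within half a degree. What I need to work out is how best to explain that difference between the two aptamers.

I first want to know whether 4 °C could be kinetic lag. At 0.5 °C/min, that shift represents eight minutes of heating. Small intramolecular, two-quartet folds in about 100 mM potassium usually relax within seconds to tens of seconds near their midpoint, giving a lag of roughly a few tenths of a degree at most. The conjugate and parent would need to differ by minutes, which is unlikely. Cuvette lag is shared, and an overlapping cooling trace would confirm equilibrium cheaply.

Nothing runs short, either. Potassium exceeds aptamer about 40,000-fold, and 2.5 µM with slow annealing favours monomers. I estimate an absorbance near 0.7 at 260 nm and a change of a few hundredths at 295 nm, which is small but measurable. The shift is eight times the replicate spread.

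Next I size the energy. Assuming an unfolding enthalpy of roughly 150 to 250 kJ/mol and a midpoint near 320 K, 4 °C corresponds to about 2 to 3 kJ/mol. One weakened stacking contact or hydrogen bond could supply that, so I need no change of topology. I should remember, though, that 295 nm mainly reports the quadruplex, so an unchanged Re31 trace says less about its duplex.

I would read this as a real, modest destabilisation of the NU172 quadruplex that depends on the local structure around the attachment. The two aptamers differ in their loops and duplex junctions. Most plausibly, the linker and peptide disturb a loop or junction contact in NU172, through bulk or the glutamate's negative charge, while in Re31 they sit in solvent at little cost. The melts cannot identify that contact. Circular dichroism would check that the antiparallel fold survives, 260 nm melts would help assess the stem, and linker-only and Gly-Leu-Gln versions would separate attachment effects from charge.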